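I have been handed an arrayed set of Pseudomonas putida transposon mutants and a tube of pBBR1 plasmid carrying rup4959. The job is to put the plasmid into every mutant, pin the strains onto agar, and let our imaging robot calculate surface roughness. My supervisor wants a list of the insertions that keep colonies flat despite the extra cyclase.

Most people would reach for the multiwell electroporator. But this construct reportedly rearranges after electroporation, and my robot cannot distinguish a dead cyclase from an interesting mutant. Conjugation apparently spares it. That rests on one laboratory's observation, so I will check by digesting recovered plasmids beside the original.

I need overnight filter matings of each mutant with a donor and pRK600 helper, followed by selection on nitrofurantoin plus the plasmid's antibiotic. I will image at least 50 exconjugants apiece. Flat strains make my list only if their digests match and flatness survives curing and remating.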